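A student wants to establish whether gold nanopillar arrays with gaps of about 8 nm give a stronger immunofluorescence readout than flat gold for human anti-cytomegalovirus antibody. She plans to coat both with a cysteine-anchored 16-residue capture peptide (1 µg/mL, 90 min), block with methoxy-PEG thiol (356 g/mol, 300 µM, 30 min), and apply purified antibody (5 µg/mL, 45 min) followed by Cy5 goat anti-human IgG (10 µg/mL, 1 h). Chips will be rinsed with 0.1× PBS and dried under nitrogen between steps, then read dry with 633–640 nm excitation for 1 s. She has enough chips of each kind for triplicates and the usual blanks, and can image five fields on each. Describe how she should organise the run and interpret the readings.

She should process triplicate nanopillar and flat chips together using the same solutions, interleave their reading order, and keep illumination and detector settings identical and below saturation. The five fields should be chosen at preset positions and averaged, making each chip one replicate.

Could Cy5 antibody sticking to peptide or bare gold mimic capture? The short PEG thiol covers exposed gold and should keep this low. Her usual blanks also measure it directly, since chips given everything except the human antibody report both sticking and substrate background, including any enhancement by the pillars. Subtracting each surface's own blank therefore deals with it.

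She should then compare the corrected means, reporting their ratio, chip-to-chip variation and each surface's signal relative to its blank. The pillars will probably be brighter, through local field enhancement and extra binding area, while flat gold tends to quench nearby dye. If their corrected signal exceeds that of flat gold by clearly more than the variation between chips, she can conclude that nanopillars give the stronger immunofluorescence readout.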